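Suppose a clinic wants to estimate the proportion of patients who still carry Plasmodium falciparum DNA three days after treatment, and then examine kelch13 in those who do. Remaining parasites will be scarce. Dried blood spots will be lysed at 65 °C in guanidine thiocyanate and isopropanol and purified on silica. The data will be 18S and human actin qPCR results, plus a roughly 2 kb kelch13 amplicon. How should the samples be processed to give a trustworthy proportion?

Begin with how a positive arises. Parasite DNA must be in the spot, come through extraction, and amplify. Let p be the true proportion of carriers and s the chance that a carrier is detected. Without contamination, the expected proportion of positives is

observed proportion = p × s.

A low value can therefore mean either successful clearance or poor detection.

The obvious safeguard is to lyse overnight for maximum yield and count only samples with good actin. That assumes host and parasite signals rise and fall together. They do not. At around 2,000 parasites/mL, overnight lysis at 65 °C in this buffer leaves parasite 18S undetectable while actin improves. For such spots s approaches zero, yet the samples pass inspection. Clearance would look better than it is, and the missed patients would never reach kelch13 analysis.

This loss is known in laboratory spots of one cultured strain. It is not established in patient samples, but it is a risk to design against. Its cause is unknown, and the procedure follows without knowing it.

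1. To keep s high, lyse for **one hour at 65 °C** for 18S qPCR. For kelch13, lyse a separate punch for **two hours**, which gives better amplification of the long target.
2. Use 3 M guanidine thiocyanate with 16.7% isopropanol by volume. Dropping to 10% alcohol also reduces the parasite signal sharply with little change in actin.
3. Purify immediately, since the onset of loss is uncertain. Spots that must wait should wait dry.
4. Because actin cannot reveal a collapse in s, take a low-density positive spot through every batch. Include a blank to check for contamination.
5. Re-extract batches with failed controls, negatives with failed actin, and any negatives obtained after overnight lysis.

Then divide the positives by the number of valid results, and report that as the proportion with detectable parasite DNA on day three.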